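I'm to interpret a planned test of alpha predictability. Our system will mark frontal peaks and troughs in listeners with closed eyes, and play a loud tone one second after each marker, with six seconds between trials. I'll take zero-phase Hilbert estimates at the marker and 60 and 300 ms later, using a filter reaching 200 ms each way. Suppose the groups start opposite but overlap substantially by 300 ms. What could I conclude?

Groups losing their separation under a filter that sees ahead make me wonder whether a later event is being backdated. With sounds played at the marker, accurate opposite phases can look about 40° apart after 60 ms, against 170° causally, probably through leakage of the evoked response and with no failure of aim.

But the response has to lie within the filter's reach. My last estimate draws on data out to about 500 ms, and the tone doesn't start until 1,000 ms. The previous tone is seconds in the past. There is no evoked activity in range to leak.

I could therefore conclude that phase at the marker becomes a poorer guide to ongoing alpha over 300 ms. I'll keep the zero-phase analysis and report the spread at each time.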